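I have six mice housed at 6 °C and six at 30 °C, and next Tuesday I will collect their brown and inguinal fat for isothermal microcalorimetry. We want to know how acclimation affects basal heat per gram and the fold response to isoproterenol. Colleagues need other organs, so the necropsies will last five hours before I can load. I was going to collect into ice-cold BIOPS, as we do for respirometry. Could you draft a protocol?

A run done that way would probably understate basal heat and overstate brown fat's fold response. After cold BIOPS, expect brown fat to give about half its normal baseline, even once it has rewarmed in DMEM. It still reaches its usual output with isoproterenol, so the tissue would look impressively healthy. Iced DMEM also lowers the baseline, in both depots. Save cold BIOPS for respirometry and do the following.

1. Set up a 37 °C bath beside the necropsy bench. Prewarm tubes of high-glucose DMEM supplemented with 1% bovine serum albumin, HEPES and stabilized glutamine.
2. Take mice alternately from the two housing groups. Trim brown fat to 4–22 mg and inguinal fat to 40–175 mg. Use one inguinal region throughout, since regions differ after cold exposure.
3. Drop each piece into warm medium at once, and keep it at 37 °C for six hours at most. This is the step that protects your baseline.
4. Weigh the pieces and transfer them to assay DMEM, making tissue plus medium 200 µL so that oxygen availability is similar. Count 1 mg as 1 µL, so a 90 mg piece gets 110 µL.
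5. Add isoproterenol where required, seal immediately and allow about 45 minutes for equilibration.
6. Subtract the medium-only blanks and express heat per gram over a shared interval. End it before the cumulative curves level off, which inguinal fat can do in long sealed runs.

Warm-held tissue should behave much like fresh tissue, although the evidence is too sparse to exclude a modest decline. Check by including comparable explants from the very start of the session and from just before loading. Within each depot and housing group, calculate the held-to-fresh ratio of basal heat per gram with its confidence interval. Report absolute basal and stimulated values beside every fold change.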